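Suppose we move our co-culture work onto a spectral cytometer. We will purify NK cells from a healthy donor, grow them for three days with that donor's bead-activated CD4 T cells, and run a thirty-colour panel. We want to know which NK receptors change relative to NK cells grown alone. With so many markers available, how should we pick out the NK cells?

Mark them before they meet the T cells. After this culture, roughly 5–40% of NK cells stain for CD3 and many are CD4-dim, so even with thirty colours, a CD3−CD4− gate throws real NK cells away. Check their purity, give them 5 µM CFSE for 10 minutes at room temperature, wash, and then mix. The dye separates the populations cleanly, though how much that changes your receptor measurements is an open question. In every tube, controls included, take live, CFSE-positive singlets, set aside anything as CD4-bright as a T cell, and keep the CD3-positive and CD4-dim events.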